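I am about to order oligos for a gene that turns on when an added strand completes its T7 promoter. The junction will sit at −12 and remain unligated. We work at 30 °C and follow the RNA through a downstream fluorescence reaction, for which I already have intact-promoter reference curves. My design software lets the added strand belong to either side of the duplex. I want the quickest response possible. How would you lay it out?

Make the added oligo part of the template strand. Although the polymerase reads that strand, a nick there at −12 leaves performance close to intact. A non-template nick roughly doubles the wait at 30 °C.

Order the docking arm, full promoter and transcribed region as one non-template oligo. End the template oligo's 3′ side at −12. Let the activator, at least equimolar to the gene, bind the arm and fill in the remaining promoter bases. The size of the advantage is uncertain, so check half-response times for both layouts using one transcript.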